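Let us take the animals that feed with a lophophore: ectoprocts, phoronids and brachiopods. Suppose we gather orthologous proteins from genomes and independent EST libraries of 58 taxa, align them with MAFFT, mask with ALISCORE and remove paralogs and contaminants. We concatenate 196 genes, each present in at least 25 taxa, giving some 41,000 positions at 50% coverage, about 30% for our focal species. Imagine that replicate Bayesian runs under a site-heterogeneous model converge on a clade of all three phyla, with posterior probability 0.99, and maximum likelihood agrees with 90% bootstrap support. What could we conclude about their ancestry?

If this clade later proved false, the cause would probably be a bias shared by both analyses. Converged runs show that the sampler explored the model consistently, and bootstraps show that the signal is spread across sites, but neither shows that the signal is historical.

The best candidate is amino acid composition that varies among lineages, which a site-heterogeneous model does not ordinarily accommodate. To create this result, however, all three phyla would have to share a bias strong enough to outweigh their true affinities across 196 genes. Nothing given suggests that, and the model already reduces the related danger of long-branch attraction. Recoding the amino acids would be a reasonable check.

Sparse coverage could also mislead if the focal species overlapped in only a few genes. Yet 30% still represents about 12,000 positions per species, and each gene is anchored by at least 25 taxa, so lost resolution is likelier than a strongly supported false group. Cross-contamination could unite the phyla too, but independent libraries and contaminant removal leave little route for it on the necessary scale.

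The reasonable conclusion is that ectoprocts, phoronids and brachiopods form a monophyletic Lophophorata, sharing an ancestor to the exclusion of the other sampled phyla. The Bayesian support is strong and the likelihood support is good. That ancestor most parsimoniously bore a lophophore, although homology also rests on anatomy and development. Support for this node does not settle the branching order among the three phyla.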